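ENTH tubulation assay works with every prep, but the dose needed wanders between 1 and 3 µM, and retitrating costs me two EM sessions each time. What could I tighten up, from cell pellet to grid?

My first suspect is the liposomes' available PI(4,5)P2, followed by the active protein fraction. Test old and new protein on the same liposomes by cosedimentation to see which varies.

1. Keep induction and harvest consistent, lyse cold with protease inhibitors, and purify without pauses.
2. Check each prep by intact mass. Helix 0 is at the N terminus, so clipping or incomplete tag cleavage changes potency while barely showing on a gel.
3. Finish with gel filtration and freeze single-use aliquots. After thawing, spin at 100,000 g for 15 minutes, then measure concentration, looking for A260/A280 near 0.6.
4. Use one PI(4,5)P2 lot, mixed in chloroform and methanol with a trace of water, since it dissolves poorly in chloroform alone. Dry warm, extrude identically and use within two days.
5. Measure lipid after extrusion and hold it constant, because tubulation follows surface coverage. Match osmolarity and avoid divalent cations.
6. Fix incubation time, temperature, glow discharge, adsorption and staining, and use low-binding tubes.

If intact preps still differ on the same liposomes, compare their chloroform and methanol extracts by thin-layer chromatography. E. coli lipid may follow an amphipathic helix through salt washes and columns, though whether it affects ENTH potency is uncertain. If you find lipid, wash the protein on the resin with CHAPS, remove the detergent thoroughly, and recheck lipid and binding.

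To save EM time, run a cosedimentation curve for each prep beside a reference aliquot, and choose the dose giving the same bound protein per lipid. Then make grids at 0.5, 1 and 2 times that dose and image them in one session.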